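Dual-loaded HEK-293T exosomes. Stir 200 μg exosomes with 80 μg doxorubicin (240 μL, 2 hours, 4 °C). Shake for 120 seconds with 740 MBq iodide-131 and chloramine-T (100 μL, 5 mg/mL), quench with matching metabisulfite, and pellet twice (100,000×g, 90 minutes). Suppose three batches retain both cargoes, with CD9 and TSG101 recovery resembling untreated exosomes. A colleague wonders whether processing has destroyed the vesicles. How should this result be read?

Your colleague's concern has a chemical basis, since chloramine-T can oxidise membrane proteins and lipids. However, exposure lasts only two minutes before quenching, and stirring with doxorubicin at 4 °C is gentle. Oxidising some surface groups is much easier than dismantling a bilayer. If most vesicles had broken up, you would expect trapped drug to escape and recovery of internal TSG101 to fall, particularly relative to membrane-bound CD9. Instead, both markers come through two spins much as they do in untreated exosomes.

Could aggregated debris imitate that result? It can pellet, iodine attached to protein needs no intact vesicle, and doxorubicin sticks to membranes, so cargo retention alone would be weak evidence. But debris would also have to reproduce normal recovery of both an internal and a membrane marker across three batches. Some aggregation is possible, whereas wholesale destruction with that recovery pattern is unlikely.

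I would read this as successful dual loading with the vesicles largely preserved, and no sign that processing destroyed them. Electron microscopy and particle sizing would let you additionally claim unchanged shape and size, but these results give you no reason to change the preparation.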